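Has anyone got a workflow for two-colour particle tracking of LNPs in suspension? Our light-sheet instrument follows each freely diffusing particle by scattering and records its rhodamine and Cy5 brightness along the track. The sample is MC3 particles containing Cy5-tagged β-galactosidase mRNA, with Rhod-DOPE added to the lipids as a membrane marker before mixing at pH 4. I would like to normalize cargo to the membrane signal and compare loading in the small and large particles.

Rhod-DOPE premixed into this kind of particle generally gives a signal proportional to volume, whichever instrument reads it. At pH 4 the dye is negative and MC3 is positive, so it is probably drawn into the core as the mRNA is. Even loading therefore gives a nearly constant Cy5/rhodamine ratio. If you read that as cargo per area, you would wrongly conclude that doubling the radius halves the RNA concentration.

You can establish the scaling in your sample as follows.

1. Get each radius without using fluorescence brightness. Take the diffusion coefficient D from the scattering track and use r = kT/(6πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Reject short tracks and poor fits.
2. Subtract background and correct brightness for position in the sheet. You do not need the height correction used for evanescent illumination.
3. Treat particles without cargo as a separate group. They may be around a tenth of the total.
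4. Fit log intensity against log radius, calling the Cy5 slope a and the rhodamine slope b. Values near 3 indicate volume, and values near 2 indicate area. An RNA-free shell of thickness t can lift a to 3r/(r−t).
5. Compute the change in Cy5/rhodamine between two sizes as (r₂/r₁)^(a−b). If b is near 3, this is the change in RNA concentration.
6. Plot log rhodamine against log Cy5, which avoids the noisy radii. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label.
7. Repeat with a labelled PEG-lipid to show that you can recover area scaling, and use that label whenever you need surface area.

Be wary of a gentle fall in intensity/r³ with radius, since sizing errors alone produce one. Also, the evidence is confined to MC3 particles of roughly 70–80 nm median radius, and the mechanism is inferred. Do not assume it carries over to other dyes, staining after formulation, or hollow liposomes.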